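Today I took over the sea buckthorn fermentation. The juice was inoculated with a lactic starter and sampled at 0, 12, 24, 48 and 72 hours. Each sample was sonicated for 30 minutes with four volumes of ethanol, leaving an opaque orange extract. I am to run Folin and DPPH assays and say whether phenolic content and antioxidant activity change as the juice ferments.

A quick result from cleared extracts could understate the values and distort the trend. Removing solids first can lose roughly a fifth to a third of the Folin signal, though probably much less for DPPH. The loss can shift during fermentation and hide most of a rise. Spinning hard instead of filtering would not save me.

I will therefore resuspend before pipetting, complete each reaction with the solids present, and only then filter through 0.22 μm Nylon 66 and read. Staggered starts will keep the timing equal, and standards and reagent blanks will follow the same route.

I also need filtered sample blanks without colour reagent, two dilutions that agree, and reacted standards read with and without filtration, since DPPH sticking to nylon would pass for scavenging.

Support for this approach is limited, so I will run the 0 and 72 hour extracts both ways and calculate the shortfall as 100 × (1 − cleared-first result / reacted-first result). Even then, a Folin rise could partly reflect other reductants, including ascorbate.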